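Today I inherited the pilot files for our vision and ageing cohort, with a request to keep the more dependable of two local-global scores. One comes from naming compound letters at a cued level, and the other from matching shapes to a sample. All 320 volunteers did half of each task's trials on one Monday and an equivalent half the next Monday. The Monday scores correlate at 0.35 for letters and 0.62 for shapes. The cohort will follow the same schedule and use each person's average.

I should keep shape matching, on the ordinary ground that its halves agree better.

I would distrust that reasoning if both halves came from one sitting. A temporary state can then push both in the same direction, making a task look dependable even though people change rank by next week. Cued-level tasks are much less stable than their internal consistency suggests, so they can win on split-half and lose on retest. Our halves were collected a week apart, however. Whatever changes over a week has already lowered these correlations, separately for each task.

The routine analysis will therefore do.

1. I will check letter accuracy in each combination of level and congruence. Anything under 0.6 could mean that someone answered the wrong level.
2. I will confirm that each Monday's score is the median correct local reaction time minus the median correct global reaction time, and recompute the correlations if anyone is excluded.
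3. Since the cohort will average both halves, I will convert each correlation h to full-length reliability with 2h/(1+h). On the present figures, letters give 0.70/1.35, or about 0.52, and shapes give 1.24/1.62, or about 0.77.
4. I will resample volunteers with replacement a few thousand times, keeping each person's four scores together. The middle 95% of the resampled differences between reliabilities will show how firm the ranking is.
5. Provided that interval excludes zero, I will recommend shapes and report both coefficients.

No further discount for week-to-week change is needed, because it would count the same loss twice. My report will say that the figures apply to an average over two visits. I will also label the variable as matching bias, since it cannot be assumed to measure the same thing as cued-letter bias.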